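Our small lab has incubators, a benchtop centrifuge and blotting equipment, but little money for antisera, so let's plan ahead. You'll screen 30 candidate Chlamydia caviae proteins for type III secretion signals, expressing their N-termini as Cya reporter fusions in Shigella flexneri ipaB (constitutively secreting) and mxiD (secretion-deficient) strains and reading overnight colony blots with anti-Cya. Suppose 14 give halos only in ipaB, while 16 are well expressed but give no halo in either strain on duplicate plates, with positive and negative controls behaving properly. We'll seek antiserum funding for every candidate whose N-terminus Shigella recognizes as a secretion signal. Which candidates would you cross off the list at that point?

A halo tells us that Cya antigen left the bacteria, spread beyond the colony and bound the membrane in detectable amounts. Lysis could do that too, but should also show in mxiD, so our 14 ipaB-only candidates have good evidence of type III secretion and stay on the list.

For the other 16, we need to consider which step failed. Good expression rules out missing protein, the controls show that the apparatus and antibody work, and duplicates make a plate accident unlikely. But a fusion could be exported and then aggregate or stick to the bacterial surface, leaving its signal over the colony, where it looks like unsecreted protein. A modestly secreted fusion could also spread too thinly to make a visible ring. Both behaviors depend on the particular N-terminus, so they would repeat on duplicate plates, and a well-behaved positive control would not reveal them.

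That matters because our criterion is whether Shigella recognizes the signal, and either kind of fusion would qualify. We cannot tell from these plates how many there are, and crossing one off would lose it from the funding request.

We can test this with the equipment and antibody we already have. We grow the 16 in liquid culture in both strains, spin them down, precipitate the supernatants and blot them beside the pellets with anti-Cya. This concentrates weak secretion and removes the need to spread from a colony, while the matched mxiD samples show background leakage. Strongly surface-bound protein could still escape us, but a few gels would remove much of the uncertainty for far less than one antiserum costs.

The risk of false negatives is substantial enough that we cross off none yet. We keep the 14, add any of the 16 showing ipaB-specific release in liquid, and drop only those that are negative again.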